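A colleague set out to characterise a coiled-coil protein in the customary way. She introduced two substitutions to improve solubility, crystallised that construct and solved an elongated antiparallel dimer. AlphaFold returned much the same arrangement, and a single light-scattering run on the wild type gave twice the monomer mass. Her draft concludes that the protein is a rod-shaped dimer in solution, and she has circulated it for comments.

The conclusion needs a measurement of shape. Two chains folded into hairpins can form a four-helix bundle with the same mass as her rod and as little as half its length. Competing helix packings are close in energy, so AlphaFold and the crystal may share an error. I recommend the following work.

First, repeat the mass measurement on both wild type and mutant over a tenfold concentration range, since solubilising changes can alter assembly. Then collect size-exclusion-coupled small-angle X-ray scattering data where one species dominates.

Two numbers matter most. Length is the maximum dimension of the distance distribution, P(r). Compare it with the crystal, allowing for unmodelled residues, and with the 1.5 Å per residue expected of unbroken helix. Thickness comes from fitting ln[qI(q)] = constant − q²Rc²/2 over the linear region with qRc below about 1.3. Here I is intensity, q = 4π sin(θ)/λ, and Rc is the cross-sectional radius. Expect roughly 8–9 Å for two helices and 10–14 Å for four. A highly helical dimer that is both half-length and thick probably folds back.

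Next, fit complete models of all candidates to the entire curve. Look for χ² around 1–2 and patternless residuals, together with the right mass and dimensions. If hairpins are indicated, build and refit them. An extended antiparallel tetramer structure, if available, can be cut at its centre and neighbouring helix ends linked by short loops, keeping the core intact. Run replicate molecular dynamics against controls shifted in register by one to eight residues. A plausible model should hold while the controls drift.

Her rod may survive these checks. The concern rests on one protein whose compact fold is still a model. The radius guides also fail for mixtures and globular proteins, and similarly shaped arrangements need crosslinking or mutagenesis. For now, she should write that the prediction resembles the crystal dimer and that the solution architecture is untested.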